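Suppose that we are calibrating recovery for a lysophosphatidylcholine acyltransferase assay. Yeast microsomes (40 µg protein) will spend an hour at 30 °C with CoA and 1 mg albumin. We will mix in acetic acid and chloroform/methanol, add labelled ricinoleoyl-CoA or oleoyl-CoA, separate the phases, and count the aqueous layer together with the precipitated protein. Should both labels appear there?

A compound shares a tube with crude biological material, and we look for it in only one form. Such measurements often run low, because stray enzymes convert the compound while it waits. In a live incubation, yeast thioesterases turn nearly all ricinoleoyl-CoA into free acid, which escapes into the chloroform, while albumin shelters oleoyl-CoA.

That loss requires the ester to meet working enzymes. Here the acid and solvent go in first, so the thioesterases are denatured before either label arrives. The warm hour is irrelevant.

Expect most of both labels in the aqueous layer and protein, still as CoA esters. Keep the precipitate, which carries much of the acyl-CoA, and divide the recovered counts by those added. Any shortfall can be read in the usual way, as loss during extraction and handling.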